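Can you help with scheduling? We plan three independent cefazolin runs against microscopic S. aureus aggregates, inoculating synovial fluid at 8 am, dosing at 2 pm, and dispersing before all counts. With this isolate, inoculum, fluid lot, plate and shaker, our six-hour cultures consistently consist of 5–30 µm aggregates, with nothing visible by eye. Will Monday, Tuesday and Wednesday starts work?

Aggregates plating as single colonies would be the usual worry, but you disperse them. You are also treating a growing structure by the clock, which misleads when the hour delivers an unintended stage. These cultures can pass from microscopic aggregates to visible clumps by about 9 hours, and mixed results between labs make a local check necessary.

Your description supplies that check: six hours gives your intended size in this exact setup. Go ahead on those days, using a separate starter culture each time. Count parallel wells and dose at 2 pm, then disperse and plate 24 hours later. You can count the last colonies on Friday and report three replicates for microscopic aggregates.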